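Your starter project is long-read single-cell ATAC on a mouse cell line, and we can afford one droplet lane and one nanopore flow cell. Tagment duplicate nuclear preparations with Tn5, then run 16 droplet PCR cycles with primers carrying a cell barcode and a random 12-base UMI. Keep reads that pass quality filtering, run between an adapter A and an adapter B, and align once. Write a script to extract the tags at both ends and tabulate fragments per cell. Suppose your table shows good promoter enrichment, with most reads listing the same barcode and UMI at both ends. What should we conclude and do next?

My first temptation is to read agreement between the ends as proof of clean tagging. Matching cell barcodes would make sense if both primers carry one, since they share a droplet. Matching UMIs are another matter. Agreement is reassuring when one tag has been read twice, as with the two strands of a tagged duplex. Here the ends come from separate priming events, and two random 12-base sequences should match about once in 17 million. Nothing in this PCR is designed to copy a UMI to the opposite end.

Could heavy amplification explain it? Sixteen cycles make duplicates, but duplication doesn't make a molecule's ends identical. Nanopore errors would mostly destroy matches, and the primer pool would have to be almost a single sequence to match this often. A hairpin, or a strand read together with its complement, would repeat the tag. But those reads should have the same adapter at both ends and align twice, so my filters should remove them, provided they work as intended.

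That leaves my script as the strongest suspect. It could search both orientations and find the same tag twice, or reuse a variable when filling the second column. Promoter enrichment wouldn't notice, because it depends only on the genomic insert. I'm fairly confident the agreement is artificial, and the risk is that it hides conflicting barcodes and distorts my fragment counts.

I'll hold off on interpreting the table and spend nothing more on sequencing. I'll pull fifty supposedly matching reads from the untrimmed data and read both ends by eye, comparing them with the position and strand from which the script took each tag. If the ends differ, or only one carries a tag, I'll fix the extraction and rebuild the table. Only two physically separate copies of the UMI would send me back to the library chemistry.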